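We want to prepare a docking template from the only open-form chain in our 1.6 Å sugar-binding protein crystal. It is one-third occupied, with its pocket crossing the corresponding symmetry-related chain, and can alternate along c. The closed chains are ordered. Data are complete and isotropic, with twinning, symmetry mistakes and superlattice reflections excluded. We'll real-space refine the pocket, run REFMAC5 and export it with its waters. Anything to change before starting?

**Best answer:** People often distrust docking templates because of poor data, but complete, isotropic data at 1.6 Å are ample.

The weak point is fitting a single object to a signal that sums two. A fitting routine moves towards nearby signal regardless of its source. In your pocket, the related chain supplies density as strong as the open chain's own. Side chains may drift into it, and its atoms may become "waters", leaving you docking into a falsely shaped or obstructed cavity.

Do the fitting in an ordered stand-in for the crystal. Make c three times longer, retaining the space group after checking that its operators generate the intended packing. Use three copies of each closed chain and one clash-free open chain, all at occupancy 1. Apply (h, k, 3l) in REINDEX, then extend the free-R set to unobserved reflections without altering old flags. This prompts REFMAC5 to substitute calculated values, giving separated densities. Keep the closed copies identical, and validate rotamers each round, because this map flatters the model. Before exporting or depositing, collapse to the original cell, put the open chain and its waters at 0.33, refine once against the original data, and inspect the pocket's difference density.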